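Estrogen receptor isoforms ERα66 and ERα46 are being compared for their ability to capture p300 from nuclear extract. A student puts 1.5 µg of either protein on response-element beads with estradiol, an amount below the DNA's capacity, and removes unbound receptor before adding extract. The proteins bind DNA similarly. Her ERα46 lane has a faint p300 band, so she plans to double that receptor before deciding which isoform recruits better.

**1. Must doubling strengthen the band?**

No. Recovery can fall as receptor rises, even below capacity and after unbound receptor is removed. Evidence across factors is thin, so she should test both directions.

**2. How should she choose inputs?**

She should run complete pulldowns across twofold dilutions of each isoform, from 4 to 0.06 µg, plus a no-receptor control. For each, she takes the lowest amount recovering a known shared coactivator, such as SRC-3, near-maximally above background.

**3. Should the chosen amounts match?**

They need not. Similar DNA binding can conceal recruitment optima severalfold apart.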